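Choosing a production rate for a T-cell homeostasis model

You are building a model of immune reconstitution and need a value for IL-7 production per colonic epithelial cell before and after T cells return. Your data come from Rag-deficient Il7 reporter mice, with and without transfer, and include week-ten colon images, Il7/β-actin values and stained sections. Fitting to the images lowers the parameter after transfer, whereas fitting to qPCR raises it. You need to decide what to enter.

Whole-organ light scales with the number of producers, whereas normalized qPCR largely cancels that number when producers supply much of the RNA. Both datasets may therefore be right. Returning T cells consume IL-7, which reverses epithelial hyperplasia and lowers intestinal light. The same consumption seems to lift IL-7 receptor-dependent repression, raising colonic Il7/β-actin. A per-cell rate fitted to raw light can thus move in the wrong direction.

To fix the fit, use two terms, N for producer number and a for expression per producer, each set to one in untreated mice. Estimate N from epithelial counts in the sections. Calculate a = relative light ÷ N, and compare it with the qPCR fold change. Expect N to fall substantially and a to rise modestly. Use N × a for total colonic expression.

This pattern has not held in every laboratory, so confirm that your two estimates of a agree in direction before adding a feedback term. If they conflict, inspect the sections for colitis. Both are proxies for expression, and available IL-7 protein needs its own measurement.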